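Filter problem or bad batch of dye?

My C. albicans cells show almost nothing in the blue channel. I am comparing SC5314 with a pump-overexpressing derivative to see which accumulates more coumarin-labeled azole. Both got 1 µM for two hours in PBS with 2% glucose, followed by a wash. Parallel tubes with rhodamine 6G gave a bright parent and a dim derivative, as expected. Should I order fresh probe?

Reusing the rhodamine buffer is the usual move, but it can leave a perfectly good coumarin azole invisible in both strains. Glucose does not fix this. Visible accumulation seems to require growth, although that explanation is inferred and rests on limited evidence.

Before reordering, test both strains in PBS, PBS with 2% glucose, and YPAD. For the YPAD tubes, give a 1:50 dilution of overnight culture two hours of shaking at 30 °C, then two hours with 1 µM probe in that same broth. Wash and mount in PBS. Look for endoplasmic reticulum staining in SC5314, because without it the derivative's darkness means nothing. Quantify cell mean minus background mean per image, averaged over independent runs.

Resist chasing signal with long incubations. Your dye is also a drug, and beyond roughly two hours it may make membranes leaky and inflate its own uptake. Keep the dose as low as clear labeling allows. If you can get a less potent enantiomer, follow both over time and compare strains before the enantiomer curves separate.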